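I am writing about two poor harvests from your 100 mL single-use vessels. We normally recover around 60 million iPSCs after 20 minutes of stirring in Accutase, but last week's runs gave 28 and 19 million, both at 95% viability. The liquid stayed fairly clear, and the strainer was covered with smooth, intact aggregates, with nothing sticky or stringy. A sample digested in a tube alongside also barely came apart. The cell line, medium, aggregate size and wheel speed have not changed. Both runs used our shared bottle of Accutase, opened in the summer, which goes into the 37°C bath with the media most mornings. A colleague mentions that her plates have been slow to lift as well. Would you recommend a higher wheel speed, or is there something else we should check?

I would keep the wheel speed as it is and replace the Accutase. It loses activity at 37°C, so repeated mornings in the bath have very likely inactivated your bottle. The failed tube digest points away from the vessel, and your colleague's slow plates point to the shared reagent. Your missing cells were in the aggregates on the strainer, and faster stirring would mainly add shear damage.

For the next harvest, I suggest the following:

1. Thaw a new bottle overnight in the refrigerator or in cool water, and mix it well. Freeze single-use aliquots at -20°C, and use refrigerated ones within two months.
2. Before committing the vessel, digest two equal, rinsed aggregate samples in old and fresh Accutase. If only the fresh one comes apart after 10 to 20 minutes and gentle pipetting, you have confirmed the cause.
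3. Rinse the culture with calcium- and magnesium-free PBS and remove as much as you can, since leftover liquid dilutes the enzyme.
4. Bring only the Accutase you need to room temperature, then digest with your usual volume, temperature and speed.
5. Check a sample at 10, 15 and 20 minutes, and strain only once gentle pipetting gives mostly single cells.

If intact aggregates remain, let them settle, collect and dilute the released cells in medium with ROCK inhibitor, and give the remainder another 5 to 10 minutes in fresh enzyme. You can also rescue aggregates from the strainer by promptly inverting it and rinsing them into a tube.

In the unlikely event that fresh Accutase also fails, check that the rinse buffer is the right formulation and the digest reaches its usual temperature, then try another lot or TrypLE. Otherwise, I would expect a return to around 60 million cells. Please discard the old bottle after the comparison, and warn your colleague that her plates will lift faster with the new one.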